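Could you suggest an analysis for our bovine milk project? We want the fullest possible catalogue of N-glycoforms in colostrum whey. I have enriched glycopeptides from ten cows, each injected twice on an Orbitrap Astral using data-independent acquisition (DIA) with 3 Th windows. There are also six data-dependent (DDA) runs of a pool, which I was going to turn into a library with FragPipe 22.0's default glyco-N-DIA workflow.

A window only 3 Th wide usually yields a spectrum dominated by one glycopeptide, whose mass and charge can be read from MS1. You can therefore build your catalogue without a library.

That matters because your planned workflow exports only glycans with UniMod identifiers. It could discard nearly half your identifications, and extra DDA runs or a longer glycan list would meet the same filter.

Search the DIA files directly in Byonic, computing precursors from MS1. Allow two per scan, with tolerances of 10 ppm for precursors and 20 ppm for fragments. Filter each run to a 1% false discovery rate and keep hits seen in both injections. That rate applies to peptides, so inspect Y ions and monoisotopic assignments for important glycans.

Expect only about a quarter as many matches from DIA-Umpire with MSFragger, and almost none from MSFragger treating DIA as DDA.

These expectations rest on limited plasma evidence. To measure the library loss in whey, export your library and divide its unique peptide-glycan pairs by those accepted in the DDA search.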